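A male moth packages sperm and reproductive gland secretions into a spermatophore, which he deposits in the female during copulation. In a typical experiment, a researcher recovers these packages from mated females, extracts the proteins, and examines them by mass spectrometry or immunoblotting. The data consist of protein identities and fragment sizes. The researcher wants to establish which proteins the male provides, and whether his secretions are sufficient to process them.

A spermatophore formed inside a female can contain proteins made only by him, only by her, or by both. The desired list includes the first and third groups. Washing may leave the second, while subtracting a virgin female's proteins removes the third. Fragments are equally ambiguous, since either sex could provide the protease.

It follows that female contact must be reduced during formation. This is possible if production, once triggered, continues without her. In Spodoptera exigua it does, whereas other species must be tested first.

The procedure is therefore to pair virgins during the dark period, separate them gently after five minutes of coupling, and let the living male complete his spermatophore. Collect it cleanly, discarding incomplete specimens.

Removing her leaves his enzymes in place. Cleavage can still occur, and it then implicates a male protease. Hence the sample needs prompt snap-freezing and extraction with protease inhibitors, with virgin accessory glands as the reference before transfer.

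This reasoning predicts low contamination without measuring it, and direct support is limited to one protein. Check against natural spermatophores and both sexes' virgin tracts.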